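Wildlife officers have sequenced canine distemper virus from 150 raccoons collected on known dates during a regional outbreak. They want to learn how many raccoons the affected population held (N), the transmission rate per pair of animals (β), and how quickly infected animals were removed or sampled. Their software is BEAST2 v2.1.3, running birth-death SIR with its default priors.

**Which estimates deserve doubt?** N may be around five times too large and β ten times too small, despite good convergence.

**What should the officers do?** They should re-estimate both by approximate Bayesian computation: propose values, simulate about ten trees each, and preferentially accept values whose trees match the dated raccoon tree by a tree-shape kernel. Removal and sampling rates are still better taken from BEAST2.

**How settled is this?** Support is modest and labs differ, so they should simulate similar raccoon outbreaks and see which method recovers the truth.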